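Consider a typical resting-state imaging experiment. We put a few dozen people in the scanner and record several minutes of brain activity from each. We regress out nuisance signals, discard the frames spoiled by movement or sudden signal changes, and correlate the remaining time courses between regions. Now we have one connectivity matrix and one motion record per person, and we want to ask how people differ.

Two people can have identical mean motion after scrubbing even though one lost half the scan and the other lost nothing. Connectivity can therefore pass a motion check while still depending on data loss. So correlate every connection, across people within a site, with three things: mean displacement, frames scrubbed and proportion retained. For each, permute the values between people to see what chance produces. The observed and permuted distributions should overlap by more than 95%, by convention. If even one fails, go back to your denoising or exclusions, then test all three again.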